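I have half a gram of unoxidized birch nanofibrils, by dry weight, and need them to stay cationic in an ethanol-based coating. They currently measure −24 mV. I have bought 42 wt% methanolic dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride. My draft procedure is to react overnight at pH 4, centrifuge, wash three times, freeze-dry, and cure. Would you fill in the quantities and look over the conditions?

Your draft needs pH 8 in place of pH 4. Acid keeps silanols from condensing quickly, so your three washes could remove nearly everything before curing begins. Mild alkali gives ethanol-resistant charge, probably by letting the silane condense beforehand.

Working in a hood, stir 16.5 g of 3 wt% fibril suspension with 67 mL methanol for half an hour. Separately, mix 41.5 mL silane solution with 167 mL water, adjust to pH 8 with dilute sodium hydroxide, and stir for two hours. Pour the two together, check the pH again, and leave them stirring unheated for 24 hours. Centrifuge, wash well with water, and freeze-dry. An hour at 110 °C is a reasonable first cure.

Before formulating, wash a sample with ethanol and redisperse it in water. Its zeta potential should now be positive, and its infrared band near 2850 cm⁻¹ should stand out against the starting material. Inspect it by electron microscopy too, because this treatment leaves some aggregates that could roughen your coating.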